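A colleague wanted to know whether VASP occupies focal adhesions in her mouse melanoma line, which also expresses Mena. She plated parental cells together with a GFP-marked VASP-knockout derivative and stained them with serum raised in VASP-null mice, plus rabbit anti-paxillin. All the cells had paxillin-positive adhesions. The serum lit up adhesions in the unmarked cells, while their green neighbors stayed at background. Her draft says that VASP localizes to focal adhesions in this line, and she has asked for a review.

Her conclusion is sound. The question with a serum like this is whether a related protein supplies the signal. Knockout hosts can make antibodies against paralogs they express, and Mena also occupies focal adhesions. In cells with little VASP and abundant Mena, overlap with paxillin could therefore look convincing while revealing nothing about VASP.

The green cells settle that question. They come from the same line, still form adhesions, and went through fixation and staining on the same coverslip, yet they lose the signal along with VASP. Appreciable binding to Mena would have left their adhesions visible. I would not request paralog blots, a Mena knockout or serum adsorption.

She should finish in the usual way, by confirming that the channels do not bleed into one another, measuring background-corrected serum intensity within paxillin outlines, and summarizing across independent platings. The figure should include a field with both genotypes side by side, and the legend should explain the GFP marker. The sentence in her draft can stay as written.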